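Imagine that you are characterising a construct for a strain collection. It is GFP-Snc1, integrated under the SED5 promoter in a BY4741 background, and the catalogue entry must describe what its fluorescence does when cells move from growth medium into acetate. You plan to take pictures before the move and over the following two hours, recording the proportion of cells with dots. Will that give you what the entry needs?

A rushed entry might say that starvation destroys the compartments carrying v-SNAREs, and that would be wrong. You should expect this fusion, already faint and mostly diffuse during growth, to become diffuse in almost every cell soon after the shift. Yet matched GFP-Snc2 remains bright on a few enlarged puncta, which is why we choose Snc2 when we want to follow those compartments.

But look at what you were asked. The subject of your entry is the GFP-Snc1 fusion itself. Its fading into a haze is the very behaviour you are there to record. Snc2 would give you prettier pictures, but they would describe another protein, and could not tell the next user what this construct does.

So photograph the growing cells, move them to 2% potassium acetate, and image early and late without changing the settings. Count the diffuse cells in your total. Word the result as a description of the fusion, since it does not show that native Snc1 is missing or inactive. Go ahead with GFP-Snc1.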